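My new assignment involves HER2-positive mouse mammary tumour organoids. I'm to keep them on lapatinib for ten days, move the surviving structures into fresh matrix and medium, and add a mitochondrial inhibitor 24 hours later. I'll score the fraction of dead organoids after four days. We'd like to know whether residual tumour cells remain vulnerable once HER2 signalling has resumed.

The 24-hour gap is what catches my eye, because the plan treats it as long enough for HER2 to restart. In ALK1903 lung cancer persisters, a day without alectinib leaves ALK phosphorylation low, and it returns by about two weeks. I can't borrow that timetable for lapatinib and organoids, so I have to look at HER2 in this assay. Otherwise I could credit the compound with killing HER2-active cells when it never met any.

I'll cast spare domes, put them through the same transfer and give them only vehicle. At dosing I'll recover the organoids and blot phospho-HER2 and total HER2. The same gel needs organoids that never saw lapatinib and survivors that never left it. Dividing by total HER2 will help me separate less phosphorylation from less receptor.

A signal close to that of the untreated organoids means I can score death and answer the question as posed. A weak signal means I repeat the blot on day four, report that HER2 phosphorylation was still low at dosing, and try a washout time course to look for a later point when HER2 is back and the organoids still tolerate lapatinib.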